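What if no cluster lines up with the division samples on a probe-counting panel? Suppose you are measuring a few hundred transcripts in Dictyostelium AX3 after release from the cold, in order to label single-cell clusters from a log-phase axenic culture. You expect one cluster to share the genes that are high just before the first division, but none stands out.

The reference window may be responsible. Cytokinesis-cluster markers in such cultures are enriched for genes that peak 5–7 h after release, approaching the second division, whereas growth markers correspond to roughly 3 h. Run the panel hourly through both divisions, including mitotic genes, ribosomal protein genes and cluster markers, and count cells alongside. Expression only implies a phase, so compare your calls with PCNA-reporter cells timed from division. If cytokinesis markers climb chiefly before the second division and ribosomal genes crest near the first, relabel with 5–7 h as late G2/M/S and 3 h as growth.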